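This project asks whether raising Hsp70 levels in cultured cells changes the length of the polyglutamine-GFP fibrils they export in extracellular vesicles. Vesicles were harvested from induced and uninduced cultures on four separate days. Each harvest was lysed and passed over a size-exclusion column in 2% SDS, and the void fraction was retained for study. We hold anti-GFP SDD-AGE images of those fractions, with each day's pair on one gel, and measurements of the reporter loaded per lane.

A hurried analysis would call the darker smear the longer population, confusing amount with size. Our outcome will therefore be migration position.

We considered whether another assay was needed. When whole vesicle cargoes are compared, SDD-AGE can overlook small or SDS-sensitive oligomers, and glutaraldehyde must be applied before lysis to reveal them. Here the question concerns fibrils, and the fractions contain only material that stayed large in SDS. The existing images are appropriate and will be analyzed in the standard way.

1. We will verify comparable reporter loading and reject saturated exposures.
2. We will subtract background and normalize each polymer profile to unit area.
3. We will record median migration, the distance at which cumulative signal reaches one half. Signal trapped in wells will be reported separately as unresolved.
4. For each harvest day, we will subtract the uninduced median from the induced median. Positive values indicate smaller polymers with Hsp70.
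5. We will report all four differences, their mean, and its confidence interval.

Conclusions will concern the relative size of SDS-resistant fibrils.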